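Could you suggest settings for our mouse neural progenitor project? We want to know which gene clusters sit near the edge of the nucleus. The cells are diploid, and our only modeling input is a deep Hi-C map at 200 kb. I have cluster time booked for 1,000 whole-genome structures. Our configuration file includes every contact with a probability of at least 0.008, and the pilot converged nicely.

Give interchromosomal contacts their own cutoff and lower it to about 0.002 before you launch. Your present setting omits contacts expected in two to seven of the 1,000 structures. Each seems negligible, but there are so many that together they determine where chromosomes settle. Without them, your clusters can end up at the wrong depth, and the A and B compartments separate too weakly. The pilot's convergence tells you only that the included contacts could be fitted.

Work downward through stages such as 0.02, 0.008, 0.004 and 0.002, after fitting the frequent contacts. At each level, assign contacts to structures, optimize coordinates and repeat until convergence. Then rerun from independent starting configurations. If radial profiles move more between the last two levels than between runs, report that they still depend on the cutoff.

The 0.002 recommendation rests on idealized fibroblast simulations, with lower values and ligation noise unexplored. Before calling any cluster peripheral in your progenitors, check a few predicted inner and outer loci by FISH.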